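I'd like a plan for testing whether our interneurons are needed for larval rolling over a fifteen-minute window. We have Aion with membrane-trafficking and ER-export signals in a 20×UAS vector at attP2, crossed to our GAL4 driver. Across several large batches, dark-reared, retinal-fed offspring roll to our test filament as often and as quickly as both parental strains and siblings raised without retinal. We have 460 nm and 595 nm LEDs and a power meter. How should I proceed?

A hasty answer would reject your line for its strong vector and cost you months rebuilding it. Trafficking-enhanced Aion does need less expression, and 20×UAS can impair nociception before any activating light. That problem shows up as an abnormal dark baseline. Your retinal-fed larvae already match parental and no-retinal controls with this driver and stimulus, so use the line you have.

1. Keep the cross, retinal dose, temperature and dark rearing unchanged. Use larvae of the same age, handle them under dim red light, and score them blind to group.

2. Measure the light at the position of the larvae. Begin with 460 nm at 0.08 mW/cm² for 30 seconds. Aion closes slowly, so open channels accumulate even under weak light.

3. Apply the filament immediately afterwards, or at 5, 10 or 15 minutes. Use separate larvae for each time so that earlier touches cannot alter later responses, and keep them dark while they wait.

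4. Include unilluminated larvae of the same genotype in each session. Give parental and no-retinal controls the same illumination as the experimental animals, to reveal any effect of light itself.

5. Check that suppression covers the whole window. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, leaving a little over a third of the initially open channels at your last time point. Behaviour need not follow that curve exactly. If suppression fades too early, repeat the blue pulse partway through.

6. In another group, follow the blue pulse immediately with 595 nm at 7 mW/cm², then test for recovery.

7. Report the fraction rolling in each group with confidence intervals. Expect a reduction, with some larvae still responding. Clear suppression throughout the window, together with recovery after the reset, supports the conclusion that these neurons are needed for normal rolling.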